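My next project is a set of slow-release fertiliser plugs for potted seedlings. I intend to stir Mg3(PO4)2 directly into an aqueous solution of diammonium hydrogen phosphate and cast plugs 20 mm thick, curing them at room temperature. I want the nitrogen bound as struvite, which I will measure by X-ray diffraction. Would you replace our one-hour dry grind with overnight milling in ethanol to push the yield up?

Compare the two before changing over. In premixed glycerol pastes of these salts, milling from about 13 µm to 3.5 µm cuts three-day struvite to roughly a tenth, triples dittmarite and leaves just as much starting powder. Your water-mixed plugs might lose struvite too.

For the coarse version, dry-mill 125 g of powder, sieved to 355 µm or less, for 1 h in a planetary mill with four 25 mm zirconia balls. For the fine version, run 125 g for 16 h in 125 mL of ethanol with 100 zirconia balls of 7–10 mm, and dry it afterwards.

Mix both with the same solution at the same ratio. Cast several plugs of each at the full 20 mm, and cure them together at room temperature for three days. Crush whole plugs for diffraction, and fit struvite, dittmarite and unreacted Mg3(PO4)2 individually. Both products contain ammonium, so bound nitrogen alone cannot tell you which you have made.

Keep the cheaper one-hour grind unless the fine plugs contain clearly more struvite.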